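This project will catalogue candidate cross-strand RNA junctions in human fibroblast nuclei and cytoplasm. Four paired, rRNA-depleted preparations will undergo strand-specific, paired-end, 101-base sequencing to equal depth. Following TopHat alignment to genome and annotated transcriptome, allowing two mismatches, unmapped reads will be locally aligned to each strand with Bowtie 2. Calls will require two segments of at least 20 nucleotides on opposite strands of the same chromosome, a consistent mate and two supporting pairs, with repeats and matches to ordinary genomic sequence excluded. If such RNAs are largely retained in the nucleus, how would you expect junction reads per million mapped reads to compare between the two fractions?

The search begins with unmapped reads, which will include unannotated ordinary splices, poor-quality sequence and any fusions between chromosomes. Could enough of these be miscalled to obscure the comparison? An ordinary splice gives two segments on the same strand, and an interchromosomal fusion gives segments on different chromosomes, so both fail the calling rules. To pass, a segment would need a false match on the opposite strand of the same chromosome. A given 20-mer has roughly a one in ten thousand chance of matching exactly there at random, and longer segments have far less. With repeats excluded and a consistent mate and second pair required, little of this background should survive. It might contribute an occasional entry to a candidate catalogue, but is unlikely to erase a strong difference between fractions.

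Reads per million measure a junction's share of each library, so the size of that difference also depends on how much non-ribosomal RNA each compartment holds. As a rough illustration, if 90% of the junction-bearing molecules were nuclear, equal RNA pools would give ninefold enrichment, and a nuclear pool three times larger would still give threefold. Equal depth gives the two-pair threshold a comparable effect in both fractions, and pairing allows a ratio to be calculated within each preparation.

If these RNAs are largely retained, junction reads per million mapped reads should be clearly higher in the nuclear fraction, plausibly severalfold, across the four pairs.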